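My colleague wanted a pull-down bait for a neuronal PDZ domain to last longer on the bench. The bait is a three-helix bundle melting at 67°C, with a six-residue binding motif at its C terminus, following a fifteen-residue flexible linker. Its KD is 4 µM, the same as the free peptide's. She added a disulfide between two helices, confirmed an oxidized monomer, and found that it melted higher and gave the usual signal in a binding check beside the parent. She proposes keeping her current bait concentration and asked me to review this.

Her proposal is sound. A scaffold disulfide calls for wider investigation when the helices hold the motif and determine its shape, as they do for a loop grafted between two of them. In that arrangement, a bond at their far ends may shift the motif and can change affinity more than tenfold, even if the parent is quite stable. One would then try several locations and titrate each variant over a broad range.

Here the motif hangs from the end of a long flexible linker. Moving one helix against another cannot impose a shape on it, because the linker does not transmit that movement. The matching affinities of the bait and free peptide agree with the bundle being simply a carrier. Building additional crosslink variants in search of tighter binding would serve no purpose.

She has already checked that the bond forms within a monomer, that stability improves, and that binding is retained. She can use her existing concentration and proceed with the pull-downs and their normal controls.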